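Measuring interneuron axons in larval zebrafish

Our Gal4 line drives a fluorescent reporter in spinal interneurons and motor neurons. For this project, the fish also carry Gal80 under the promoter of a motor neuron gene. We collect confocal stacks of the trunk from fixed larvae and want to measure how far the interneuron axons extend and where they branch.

The motor neurons here have been excluded only by the choice of promoter. Gal80 may be insufficient in whole groups that express the corresponding gene.

1. Retain every type in the original Gal4 pattern until counterstained larvae show it lacks reporter, because silencing one motor pool proves nothing about another.
2. Identify fluorescent somata in each larva, so that every possible fiber source is known.
3. Trace surviving motor neurons first, using their axons leaving the cord as a guide. Leave inseparable fibers unmeasured to avoid inflating lengths.
4. Check the remaining arbors with a narrower interneuron line, because exclusion is provisional.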